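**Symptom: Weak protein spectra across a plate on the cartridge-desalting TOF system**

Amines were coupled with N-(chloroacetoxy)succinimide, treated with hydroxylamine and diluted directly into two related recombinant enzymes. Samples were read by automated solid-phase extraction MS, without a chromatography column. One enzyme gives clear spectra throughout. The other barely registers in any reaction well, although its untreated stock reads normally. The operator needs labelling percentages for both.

**Likely cause:** Hydroxylamine carried over from the quench can abolish the intact signal of some proteins while sparing close relatives. Online desalting comes after the incubation, so it cannot prevent that exposure. Retuning the source leaves the exposure unchanged too.

**Diagnosis:** Incubate each enzyme under full assay conditions with DMSO, hydroxylamine alone, quenched amine-free reaction mixture and unquenched amine-free mixture. Compare absolute intensity as well as mass and adducts. A drop with hydroxylamine alone implicates the quench. If the DMSO sample also fails, investigate protein stability and cartridge recovery.

**Remedy:**

1. Omit the quench for the affected enzyme, provided its unquenched blank remains mostly unmodified. Each chloroacetylation adds about 76 Da.
2. Remake the products from 20 µL of 10 mM amine in DMSO and 20 µL of DMSO containing two equivalents of ester and three of diisopropylethylamine. Include DMSO-only and reagent-only wells. Check conversion by LC-MS after one hour.
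3. For the tolerant enzyme only, quench a separate aliquot just before use, at the hydroxylamine concentration tested.
4. Dilute the nominally 5 mM products to 50 µM with 0.5–1 µM enzyme in 25 mM HEPES pH 7.5 and 50 mM NaCl. Read after 24 hours at 4 °C.
5. Measure background in the reagent-only wells. Unquenched ester is at most fragment concentration × (ester equivalents − fractional conversion), here 50–100 µM.
6. Accept expected single adducts that exceed labelling by purified parent fragments at equal concentration. Reject multiple labelling, and rank within each enzyme and quench condition.
7. Retest hits purified. Assess selectivity separately, for example by competitive lysate profiling, because quenched and unquenched percentages cannot establish it.

**If background is heavy:** Use less ester or purify the products. No mechanism, safe hydroxylamine level or substitute quencher is established, so repeat the diagnosis after changing the quench, buffer or construct.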